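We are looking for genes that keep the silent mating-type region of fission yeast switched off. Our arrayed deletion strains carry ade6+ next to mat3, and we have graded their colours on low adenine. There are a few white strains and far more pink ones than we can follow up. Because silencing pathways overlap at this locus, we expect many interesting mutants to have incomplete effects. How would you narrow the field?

I would rescore the whole array for growth without adenine. At pericentromeric reporters, colour identifies severe defects well, but intermediate growers can be about fourfold richer in known silencing genes than pink strains. That guidance has a narrow basis, so test it at mat3 as you go.

Pin four replicates on otherwise supplemented PMG lacking adenine, plus an adenine-containing copy to spot poor growers. Include wild type and mutants with established strong and mild effects at your locus. Start with five days at 32°C, and read the plates once the mild control is distinguishable.

Use four growth categories: strong, intermediate, barely above wild type and wild type. Your provisional list is everything in the upper two. Keep red strains that qualify, and add none merely for being pink.

Then work out the proportion of known mating-type silencing genes in each growth and colour category. This tells you whether growth has the advantage here and whether to extend the cutoff. Confirm deletions by PCR and measure native silent-region transcripts before calling anything a regulator.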